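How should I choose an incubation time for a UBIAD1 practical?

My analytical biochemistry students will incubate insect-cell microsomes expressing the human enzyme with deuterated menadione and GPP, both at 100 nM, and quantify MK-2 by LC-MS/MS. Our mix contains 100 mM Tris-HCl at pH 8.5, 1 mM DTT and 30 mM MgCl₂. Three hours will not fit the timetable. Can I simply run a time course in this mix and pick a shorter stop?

Yes, a normal time course will settle it. That much magnesium would be a concern if the class were supplying GGPP, since microsomal MK-4 production is highest with none added. You are supplying GPP, and MK-2 production increases between 1 and 30 mM, so the mix can stay as it is.

Prepare duplicate 1 mL tubes, each with 5 µg microsomal protein, for 0, 15, 30, 60, 120 and 180 minutes at 37 °C. End each reaction with ethanol, spike in the internal standard and collect a hexane extract. Carry mock-infected microsomes through as the background control.

Plot background-corrected MK-2 against time. Choose a point on the straight portion that fits the session and lies comfortably above your quantification limit, allowing for beginners' extraction losses. If the early points are too faint, add more protein and confirm that the signal scales with it.

Different groups report different optima for this enzyme, so do the rehearsal with the actual batch and buffer that the students will receive.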